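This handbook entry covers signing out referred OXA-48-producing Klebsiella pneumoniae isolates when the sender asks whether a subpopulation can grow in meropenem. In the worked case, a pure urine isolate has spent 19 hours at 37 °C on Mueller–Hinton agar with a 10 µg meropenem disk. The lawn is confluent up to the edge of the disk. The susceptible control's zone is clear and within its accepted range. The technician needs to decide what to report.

1. Look for a zone. When an OXA-48-like producer leaves a clear one overnight, it needs reading again at 40 hours, because slow colonies may still emerge there. This lawn reaches the disk, so there is no zone in which they could appear.
2. Confirm that the control passed, since inactive disks could also allow such growth. Here it did.
3. Report the isolate as meropenem resistant today, because further incubation cannot change that reading.
4. State the 19-hour incubation, and list carbapenemase status separately, as it is a distinct finding.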